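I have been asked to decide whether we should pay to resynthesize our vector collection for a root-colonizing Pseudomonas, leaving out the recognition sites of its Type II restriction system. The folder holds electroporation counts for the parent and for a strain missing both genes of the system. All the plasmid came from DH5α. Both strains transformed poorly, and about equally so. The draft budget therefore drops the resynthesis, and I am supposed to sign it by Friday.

The decision depends on how much this endonuclease excludes, and I cannot get that from these counts. The deletion also removed the methyltransferase. Its loss can derepress a methylation-dependent nuclease, which could attack our Dcm-methylated plasmid. Equal counts might mean that one strong barrier replaced another. Nobody knows how common that is, so I have to check.

Above all, I need a mutant with only the endonuclease inactivated. Using plasmid with unprotected sites, I will divide its transformants per microgram by the parent's and calculate the interval on log efficiencies. Parent-derived plasmid should bring that ratio near one.

I will also give all three strains the same vector prepared from DH5α, the parent and the double deletion. If the double deletion strongly prefers its own DNA to the parent's, I will restore the methyltransferase while growing competent cells, alongside an empty-vector control. Repressing a second barrier should help only the methylated preparations.

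A large endonuclease-only ratio would support removing the sites, while a ratio tightly around one would justify dropping the expense. Friday's note will say that net transformation was unchanged and the system's contribution is undetermined.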